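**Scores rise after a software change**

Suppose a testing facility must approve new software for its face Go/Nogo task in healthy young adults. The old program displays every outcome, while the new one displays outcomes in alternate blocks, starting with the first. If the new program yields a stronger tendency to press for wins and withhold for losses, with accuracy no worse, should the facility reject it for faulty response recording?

**Check the scoring first.** On this face task, healthy young adults have roughly 40% more measured Pavlovian bias in no-feedback blocks than in adjacent feedback blocks, along with slightly higher accuracy. A whole-session score can thus rise even when recording is perfect.

**Rescore.** Calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) from each participant's accuracies in each block. Compare the old program with the new program's feedback blocks, matching block positions. Plot the four conditions. Withholding feedback chiefly reduces presses to loss cues and leaves go-to-win nearly intact.

**Examine order before merging.** Early guessing may account for some of the gap. Exclude the first block, then compare every no-feedback block still enclosed by feedback blocks with their mean. Use percent and ln[(correct + 0.5)/(errors + 0.5)]. If the gap disappears with narrow confidence intervals, try an early-learning model with later blocks pooled. If it persists on either scale or remains uncertain, store separate scores.

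**Decide.** Do not reject the software over the pooled rise. Base the behavioral part of its approval on the feedback blocks.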